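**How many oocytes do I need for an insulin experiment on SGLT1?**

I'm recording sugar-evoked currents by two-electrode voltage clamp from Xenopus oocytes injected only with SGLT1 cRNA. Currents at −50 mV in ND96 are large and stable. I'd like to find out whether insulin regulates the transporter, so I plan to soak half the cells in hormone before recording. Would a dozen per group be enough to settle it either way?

Sort out the bath before the sample size. You're depending on the frog's own insulin receptor, and just 2 mM K⁺, as in ND96, can keep its effects small enough to give a very repeatable false negative.

Express in ND96, then pretreat and record in a version with the KCl swapped for equimolar NaCl. SGLT1 doesn't require external K⁺. Start with 30 minutes of insulin at 50 nM to 1 μM. Keep a regular ND96 arm, and give both baths untreated and water-injected cells.

At one holding potential, subtract the water-injected signal to get basal (B) and stimulated (S) current amplitudes. Report S − B as well as S/B, since the swap may move the baseline itself. Before believing a negative, blot for a rise in phospho-Akt. Challenge a positive with 50 μM LY294002, including an inhibitor-only group.

The evidence comes mainly from urate uptake, so your two-bath comparison will have to show whether SGLT1 benefits. A response without K⁺ demonstrates that regulation is possible, but doesn't give its size in the intestine.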